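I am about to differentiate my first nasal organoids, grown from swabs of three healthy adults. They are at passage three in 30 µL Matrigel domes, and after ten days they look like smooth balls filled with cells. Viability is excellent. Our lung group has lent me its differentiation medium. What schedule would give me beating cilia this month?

"Filled with cells" is the detail that matters. Cilia normally project into a lumen, which lung organoids already have. Yours may barely beat unless you open one first.

Feed Advanced DMEM/F-12 with nothing but HEPES, GlutaMAX and penicillin/streptomycin (1% each) for four days, replacing it midway. Check that cavities have grown, then supply complete PneumaCult-ALI containing 10 µM DAPT every second day. Expect beating after another 6–10 days.

Support is limited and varies between laboratories, so test this beside one dome per donor on the lung schedule.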